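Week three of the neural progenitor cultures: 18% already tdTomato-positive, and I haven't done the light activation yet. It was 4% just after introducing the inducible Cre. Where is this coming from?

Most likely it's leaky Cre activity in the dark. Recombination is permanent and inherited, so a small leak adds up: going from 4% to 18% in three weeks takes less than 1% of cells switching per day. The initial 4% fits too, because expression is often highest just after delivery.

Stray light is the next candidate. Room lights, hood lights and routine microscope checks can all activate these systems, especially the blue-sensitive ones. If expression is dox-controlled, tetracyclines in any serum could contribute, and if Cre is ER-fused, check for tamoxifen carryover. Faster growth of the early positives is possible but less likely.

To separate these, sort tdTomato-negative cells and split them between normal handling and strict darkness, using foil and red light for feeds. Run reporter cells without Cre alongside, and measure by flow at days three and seven. A similar rise in both Cre cultures means intrinsic leak, while a rise mainly with normal handling means light. If both stay negative, your original positives probably came from an early burst and then expanded. The cells without Cre should stay negative, and if they don't, suspect the reporter or your gating. Use a viability dye, since dead cells autofluoresce.

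For intrinsic leak, reduce the amount of Cre and how long it's present. Use less virus or DNA, aiming for an MOI around 0.3 with lentivirus, or pick low-expressing clones. With dox control, induce for only 12 to 24 hours before illumination. If that isn't enough, deliver the light-activated Cre as mRNA the day before, or switch to a version with a second layer of control. Ai9 and Ai14-type reporters are particularly easy to recombine, so they reveal even slight leak.

I wouldn't use this culture as it stands for lineage tracing, because you can't distinguish old positives from new ones. Sort the negatives or restart, illuminate within a few days, and include a matched dark control at every time point.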